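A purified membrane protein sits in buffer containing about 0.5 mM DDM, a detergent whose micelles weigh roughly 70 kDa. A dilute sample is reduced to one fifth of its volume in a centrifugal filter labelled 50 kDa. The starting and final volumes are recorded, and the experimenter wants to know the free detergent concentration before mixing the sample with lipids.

**1. Must the answer be 2.5 mM?**

No. Comparing micelle mass with cutoff does not predict retention. Dilute DDM passes essentially freely through 50 kDa Vivaspin polyethersulfone (PES), yet accumulates in 50 kDa Amicon cellulose and 30 kDa PES.

**2. How should it be estimated?**

Use final = initial × [1 + cf × (n − 1)], where n is the fold concentration. The empirical factor cf is near zero for the first device and roughly 0.6 for the others, giving 0.5 or 1.7 mM.

**3. Does that factor always hold?**

No. It has limited support and can change with starting concentration. Spin your buffer identically and assay it.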